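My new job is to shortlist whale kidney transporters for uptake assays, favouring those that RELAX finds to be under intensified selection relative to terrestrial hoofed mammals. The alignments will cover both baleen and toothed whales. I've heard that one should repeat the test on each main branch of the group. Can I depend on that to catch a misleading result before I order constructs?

A quick all-whale run could have me calling a transporter intensified when it is relaxed in baleen whales, since every test branch gets the same K. Splitting does expose relaxation hidden that way, though a nonsignificant run won't prove that constraint is unchanged. I'll test baleen and toothed whales individually against identical terrestrial branches, keep each out of the other's reference, and correct across all tests. Where directions match, I'll rank on the all-whale result. Where significant shifts oppose, I'll list both and order the construct from the intensified group.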